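Whatever one user takes from a fixed supply is denied to another. In yeast, certain transporters appear unable to deliver ATP to compartments called peroxisomes when the cells are fed oleate. The likely reason is that a derivative of this fat keeps the transporters busy with other cargo.

Likewise, some fungicides block a respiratory enzyme by sitting in the pocket meant for its electron carrier, quinone. Assays that add extra quinone make these inhibitors look feebler by contesting the pocket. Each time, an ingredient meant to help suppresses the effect being measured.

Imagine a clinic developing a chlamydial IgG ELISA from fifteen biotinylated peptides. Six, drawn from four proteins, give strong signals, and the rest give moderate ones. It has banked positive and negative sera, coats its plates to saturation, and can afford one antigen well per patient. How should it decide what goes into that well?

Space is fixed, so every helpful addition displaces something. The surface is the contested pocket here, and moderate peptides added for coverage could crowd the strong ones enough to produce false negatives.

Peptides sharing a well typically signal below a serum's best individual peptide, even with antigen to spare, probably because antibodies more often hang on by a single arm. Strong peptides withstand this best, so begin with those six, each at a sixth of the total. Laboratories report mixed outcomes, so compare each candidate pool with separate wells on the same banked sera, deriving its cutoff from the negatives. Keep an extra peptide only for a net gain in positives at equal specificity, then confirm on independent sera.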